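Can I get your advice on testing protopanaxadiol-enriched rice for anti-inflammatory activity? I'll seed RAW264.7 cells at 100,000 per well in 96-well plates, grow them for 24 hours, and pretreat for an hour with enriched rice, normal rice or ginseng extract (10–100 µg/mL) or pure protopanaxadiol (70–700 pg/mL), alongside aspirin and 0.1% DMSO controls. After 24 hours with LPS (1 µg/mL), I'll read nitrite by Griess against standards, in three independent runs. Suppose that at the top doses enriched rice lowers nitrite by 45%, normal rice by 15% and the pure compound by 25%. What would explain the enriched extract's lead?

The Griess reaction was developed for clear aqueous samples, and assumes that nothing else absorbs near 540 nm or consumes the reacting species. Plant extracts can violate this through pigments and reductants. At no more than 100 µg/mL, however, ordinary rice extract contributes little of either, and normal rice controls for the shared matrix. Interference would have to be peculiar to the enriched line to create a 30-point lead, which is unlikely. A cell-free nitrite spike would confirm this.

Applied to cultures, the method also assumes similar numbers of living cells. Explaining the lead through toxicity would require roughly a third fewer cells with enriched than with normal rice. Yet 700 pg/mL protopanaxadiol is only about 1.5 nM, thousands of times below its usual cytotoxic range, and rice extracts at these doses are generally well tolerated. LPS stress is shared across treatments. A viability reading on the same wells is sensible, but cell loss is an improbable explanation.

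The arithmetic then accounts for most of the result. Normal rice leaves 85% of the nitrite and pure compound leaves 75%. Acting independently, they would leave about 64%, a 36% reduction, against 40% by simple addition and 45% observed.

The likeliest explanation is therefore protopanaxadiol adding to the rice's own modest suppression of nitric oxide production, assuming the pure dose approximates what the extract delivers (7 µg per gram of extract). The remaining five to nine points could reflect assay variation or related triterpenes and do not establish synergy. Normal rice spiked with matching protopanaxadiol should reproduce most of the lead.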